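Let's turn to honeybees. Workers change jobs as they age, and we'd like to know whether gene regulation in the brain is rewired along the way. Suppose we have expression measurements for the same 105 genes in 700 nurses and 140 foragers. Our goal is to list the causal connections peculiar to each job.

A quick comparison of two fitted graphs would credit nurses with too much special wiring. With five times as many brains, you detect weak connections in nurses that you miss in foragers, even when both have them.

You might propose using 140 bees from each group throughout. Unfortunately, real nurse-only connections then fade too, and that usually hurts more. So ask which way you're looking.

To find nurse-only edges, resample with replacement at full size, 700 nurses and 140 foragers, many times over. Fit each resample. Rank edges by the fraction of nurse graphs containing them minus the fraction of forager graphs.

To find forager-only edges, keep those forager fractions, but subtract fractions from repeated sets of 140 nurses drawn without replacement. You tend to subtract less, and your evidence from foragers is intact. Expect a similar or better area under the ROC curve, although precision may not improve.

These scores are only guides, and some shared edges will still look nurse-only. Before choosing a cutoff, simulate plausible networks at your two sample sizes and see how well each list recovers the known differences.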